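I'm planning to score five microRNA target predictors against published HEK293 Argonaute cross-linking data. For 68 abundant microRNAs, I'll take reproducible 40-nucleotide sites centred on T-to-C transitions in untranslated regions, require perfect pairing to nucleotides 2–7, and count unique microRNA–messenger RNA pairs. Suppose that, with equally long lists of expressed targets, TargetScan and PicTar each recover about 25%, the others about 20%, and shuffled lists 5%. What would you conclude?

Pairing to nucleotides 2–7 is only a six-base match, so I'd first ask how often it arises by chance. A 40-nucleotide window has 35 positions, giving roughly a 1% chance per seed. Across 68 microRNAs, that means an appreciable number of pairs will be assigned to the wrong microRNA, even though the sites are reproducibly bound by Argonaute.

Would that overturn the comparison? All five predictors face the same reference with equally long lists, and incidental matches should mostly dilute their recovery. Requiring seven bases would probably raise the percentages, while discarding some real sites. It would also suit TargetScan and PicTar, which already favour longer seeds, so your looser definition is unlikely to have created their lead. I'd keep it.

I'd conclude that all five recover cross-linking-supported pairs well above the shuffled baseline, by about fourfold to fivefold, with TargetScan and PicTar modestly ahead. Agreement is still partial, since even the best lists miss about three-quarters of the pairs in this HEK293 binding set.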